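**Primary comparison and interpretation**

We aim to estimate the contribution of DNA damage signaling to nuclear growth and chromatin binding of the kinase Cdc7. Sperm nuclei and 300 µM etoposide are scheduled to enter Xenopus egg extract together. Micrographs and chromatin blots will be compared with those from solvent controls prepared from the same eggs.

That comparison alone cannot isolate the checkpoint's contribution. In this extract, dosing alongside sperm yields stunted nuclei and a Cdc7 shortfall that checkpoint inhibition does not correct. As laboratories' results disagree, we will first compare dosing at 0 and 30 minutes locally, including solvent controls, with and without the checkpoint inhibitor caffeine (5 mM). We will assess Cdc7 and checkpoint activation at matched times, and nuclear size at 90 minutes. If the defects are exclusive to early dosing and later dosing activates the checkpoint, all subsequent reactions will receive etoposide at 30 minutes.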